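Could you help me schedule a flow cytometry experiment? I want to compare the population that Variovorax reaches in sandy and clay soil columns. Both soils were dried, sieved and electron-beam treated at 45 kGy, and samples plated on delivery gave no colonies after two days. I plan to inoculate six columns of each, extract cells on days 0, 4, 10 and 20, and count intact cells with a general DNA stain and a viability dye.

Your stain will count any intact bacterium, so first establish that only Variovorax grows in these soils. Dry soil can retain survivors at that dose. They may be too rare or slow for a delivery test, yet abundant after twenty moist days. Their frequency is not well established, and unequal regrowth could look like a soil effect.

1. Rewet and incubate samples of both batches, plating periodically and keeping plates for at least a week.
2. If anything grows, autoclave both soils in their final vessels shortly before inoculation, then retest. Twenty minutes at 123°C is a starting point for 50 g of moist soil in a 500 mL bottle, so validate it for columns. Heating changes soil chemistry, so treat every column alike.
3. Most importantly, run three uninoculated columns per soil under identical conditions. Examine them by cytometry and plating on all four dates, and record detection limits. Plates help distinguish survivors from stained debris.
4. Inoculate with washed cells, measure day-zero recovery, and verify colonies from the final samples by strain-specific PCR.

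If controls show no growth and identities match, assign the background-corrected counts to Variovorax.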